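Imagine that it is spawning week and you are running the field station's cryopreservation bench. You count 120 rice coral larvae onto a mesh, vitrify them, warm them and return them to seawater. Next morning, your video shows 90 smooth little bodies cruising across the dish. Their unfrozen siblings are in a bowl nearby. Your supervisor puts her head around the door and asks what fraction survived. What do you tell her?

Most of you will say 75%. But those 90 swimmers could be 90 whole larvae, or 30 larvae that each broke into three. Vitrified larvae can apparently crack into pieces that look and swim normally, and your count cannot tell those stories apart. Your eyes may not either, since a third of the volume still means about 70% of the length. The evidence comes from very few species, so you check your own.

At 24 hours, count only bodies with normal shape and forward movement. Then reach for that bowl. Photograph your swimmers and about 100 siblings of the same age against a stage micrometer. Fit ellipses, call half the long axis b and half the short axis c, and calculate volume as (4/3)πb²c. Do likewise for larvae given cryoprotectant alone, to reveal simple shrinkage.

Now overlay the histograms. If they match, reading swimmers as survivors is reasonable. If only the vitrified group sits far lower, tell your supervisor that survival is at most 75%, possibly two or three times lower, and give her the ratio of median volumes.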